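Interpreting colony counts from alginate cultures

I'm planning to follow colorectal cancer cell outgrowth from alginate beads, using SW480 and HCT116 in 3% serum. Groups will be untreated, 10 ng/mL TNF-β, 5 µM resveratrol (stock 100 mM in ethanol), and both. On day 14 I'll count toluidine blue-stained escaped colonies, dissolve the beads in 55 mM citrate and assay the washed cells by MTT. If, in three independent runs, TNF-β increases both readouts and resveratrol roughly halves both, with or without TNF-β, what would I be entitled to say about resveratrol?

Resveratrol can interfere with MTT reduction, but at 5 µM, with cells washed before the assay, little remains to do so, and your colony counts agree without relying on that chemistry. The ethanol is only 0.005%, far too little to explain a halving.

You can therefore say that resveratrol roughly halves viable cell signal and colony outgrowth in both lines, under basal and TNF-β-stimulated conditions. The similar proportional fall with and without TNF-β fits general growth suppression, without implying specific blockade of TNF-β signalling. Since escaped colonies fall in step with the cells inside the beads, reduced growth and outgrowth is the accurate description.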